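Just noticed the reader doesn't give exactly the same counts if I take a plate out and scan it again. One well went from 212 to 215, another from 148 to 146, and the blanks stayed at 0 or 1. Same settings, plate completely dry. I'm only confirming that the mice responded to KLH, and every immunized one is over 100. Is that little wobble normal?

Yes, that's normal. Those differences are only about 1.4%, and arise because tiny shifts in plate position and lighting nudge borderline spots across the counting threshold. Replicate wells usually differ by considerably more.

With every immunized mouse above 100 and blanks at 0 or 1, your conclusion that they responded to KLH is unaffected. Use the first scan for the whole plate, save the images and settings, and carry on.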